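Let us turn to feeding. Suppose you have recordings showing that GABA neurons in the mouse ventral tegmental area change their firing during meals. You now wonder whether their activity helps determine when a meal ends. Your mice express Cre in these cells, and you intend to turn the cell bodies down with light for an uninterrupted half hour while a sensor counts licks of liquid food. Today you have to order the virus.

Order Cre-dependent eNpHR3.0, and drive it with roughly 10 mW of steady 532 nm light. Its effect in these neurons can last your whole half hour. You may be tempted by eArch3.0's big photocurrents, but currents measured elsewhere cannot promise endurance in an awake animal. Its suppression can dwindle inside a minute, leaving most of the meal barely manipulated. This advice rests on little evidence, and laboratories disagree. Check it by recording spikes during feeding with and without light, asking whether the final minutes are as suppressed as the first.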